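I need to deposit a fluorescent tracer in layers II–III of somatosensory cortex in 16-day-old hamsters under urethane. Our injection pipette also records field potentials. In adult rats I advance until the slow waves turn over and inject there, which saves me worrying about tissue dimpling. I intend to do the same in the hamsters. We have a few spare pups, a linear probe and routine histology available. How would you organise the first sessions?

Spend them finding out which layer the turnover marks in these pups, because your rule could put the tracer far too deep.

The shallow adult reversal depends on strong middle-layer synaptic sinks. Two-week-old rats have not yet developed these, although their layers are about adult thickness. Their waves are driven from layer VI and turn over gradually at roughly 750–900 µm, in layers IV–V. Those figures come from a small amount of rat hindlimb data, and hamsters need their own calibration.

Record across the whole cortex in several pups, using a neck reference and measuring from the pia. Plot mean squared voltage at 0.5–3 Hz against depth, find the trough, and verify that simultaneous waves above and below it have opposite signs. Note the median depth and spread.

Mark each track and identify the layers in sections. Correct those depths by dividing by the square root of the ratio of processed to original section area.

If the turnover is deep or indistinct, inject at the anatomically measured depth of layers II–III, and verify every deposit afterwards.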